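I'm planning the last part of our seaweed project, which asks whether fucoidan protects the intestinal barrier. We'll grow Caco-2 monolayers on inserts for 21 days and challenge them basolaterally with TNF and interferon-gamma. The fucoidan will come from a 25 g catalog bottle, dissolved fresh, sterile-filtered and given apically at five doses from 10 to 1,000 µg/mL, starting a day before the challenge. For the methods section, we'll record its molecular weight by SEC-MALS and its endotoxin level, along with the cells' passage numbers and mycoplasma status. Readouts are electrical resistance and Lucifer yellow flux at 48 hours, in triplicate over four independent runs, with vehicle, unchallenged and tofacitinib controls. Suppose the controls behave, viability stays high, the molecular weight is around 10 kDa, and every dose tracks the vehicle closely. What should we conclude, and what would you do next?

You could conclude that the contents of this bottle did not protect the monolayers under these conditions. Extending that to fucoidan depends on the powder being fucoidan, and none of your measurements establishes that.

The assay itself would be hard to fault. A response to tofacitinib shows that the damage is preventable, high viability argues against toxicity hiding a benefit, and a hundredfold dose range over four runs makes a large missed effect unlikely. Endotoxin is an improbable explanation for a flat curve, particularly as Caco-2 cells respond weakly to it. Apical dosing matches oral exposure, and a soluble 10 kDa polymer should pass readily through the filter. The model lacks immune cells and microbiota, but that only limits the scope of the claim.

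The molecular weight is what would make me pause. Native fucoidans usually run from tens to hundreds of kilodaltons. Genuine 10 kDa preparations exist, but unless yours was sold as one, that size raises the risk of degraded material, which may also have lost sulfate, or of a product consisting largely of something else, such as laminarin or a maltodextrin carrier. SEC-MALS cannot distinguish these, and any of them could track the vehicle at every dose. I cannot say that the bottle is wrong, but four runs from it would all repeat the same error.

Before writing up or growing more monolayers, send some of that powder for monosaccharide composition and sulfate content. If it is rich in fucose and substantially sulfated, roughly 15 to 35 percent by weight, report a sound negative result for this low-molecular-weight preparation and finish there. If it is mostly glucose or carries little sulfate, your question remains untested, and I would repeat the same design with a lot whose composition has been verified.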